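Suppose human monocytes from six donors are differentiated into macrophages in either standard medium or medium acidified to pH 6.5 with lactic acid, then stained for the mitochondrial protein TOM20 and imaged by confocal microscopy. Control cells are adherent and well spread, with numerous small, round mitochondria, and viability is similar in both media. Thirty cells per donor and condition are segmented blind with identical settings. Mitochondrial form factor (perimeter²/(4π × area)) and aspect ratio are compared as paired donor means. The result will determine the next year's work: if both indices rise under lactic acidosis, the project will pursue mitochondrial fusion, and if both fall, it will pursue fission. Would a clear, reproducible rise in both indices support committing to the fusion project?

If lactic acidosis promotes fusion, small round mitochondria should join into longer, sometimes branched structures, raising both aspect ratio and form factor. The decision depends on whether the same rise could readily occur without increased fusion.

Donor variation and observer bias are handled by pairing and blinding, and using donor means avoids treating cells as independent replicates. Similar viability makes differential cell death an unlikely explanation. The round control mitochondria lie near the minimum value of one for both indices, which limits detection of a fall but leaves ample room for a rise.

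Cell shape is harder to dismiss. The controls are well spread, but nothing establishes that cells differentiated at pH 6.5 will be. In a smaller or rounder cell, separate mitochondria crowd together, and a confocal microscope cannot resolve gaps much below 250 nm laterally, with poorer resolution in depth. Two touching round mitochondria segmented as one object have an aspect ratio near two and a raised form factor. Blind analysis with identical settings would reproduce that error in every donor.

Even true elongation leaves a more basic ambiguity. Mitochondrial length reflects the balance between fusion and fission, so unchanged fusion with slower fission gives the same shapes as faster fusion. This is a plausible route here, since the fragmented controls may be undergoing rapid DRP1-driven division, which is sensitive to metabolic state. A rise in both indices could then arise from the very process that the decision rule would abandon. More donors or sharper fixed images would not separate these explanations, because neither measures a rate.

The explanations do differ in living cells. Increased fusion predicts more frequent joining events with exchange of matrix contents. Reduced fission predicts continuous mitochondria that divide less often. Crowding predicts apparently connected objects that do not share their contents.

A clear rise would therefore show altered mitochondrial shape or packing, but would not by itself support committing to fusion. Before assigning the year, follow a photoactivatable matrix marker by time-lapse imaging in both media, count fusion and fission events per unit of mitochondrial mass, and choose the project according to which rate changes.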